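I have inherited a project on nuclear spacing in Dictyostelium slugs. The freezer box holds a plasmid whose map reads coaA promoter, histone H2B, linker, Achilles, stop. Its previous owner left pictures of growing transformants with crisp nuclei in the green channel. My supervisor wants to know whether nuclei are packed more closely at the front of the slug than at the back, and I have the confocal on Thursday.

A tag at the end of a fusion, headed for slugs, makes me check which protein it is. If it were mNeonGreen, its C-terminus would be free, and those crisp nuclei might mostly fade during development. I would move it ahead of the histone or replace it with Achilles. Reports of that fading are mixed, so I would also compare the versions in our own slugs.

The map already says Achilles, which holds its brightness in slugs and is what I would choose for this position. I can use the plasmid as it is and run a normal session.

1. I will grow the transformants under selection and harvest them in log phase, with the parental strain alongside to show autofluorescence.
2. On Wednesday I will wash out the medium, plate the cells on non-nutrient agar and keep them humid until slugs form.
3. I will excite at 488 nm and collect through the GFP filter, choosing a power that avoids saturation and holding it fixed.
4. I will look over whole slugs for normal shape, even labeling and stray aggregates, and confirm in one sample that the signal matches a DNA stain, as I would for any nuclear marker.
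5. I will take calibrated stacks at the front and back of about ten slugs, at matched depths so that scattering affects both regions similarly. Spacing requires seeing every neighbor, so I will add no unlabeled cells.
6. After subtracting background, I will segment the nuclei, check some outlines by eye, and find each centroid's distance to its nearest neighbor in three dimensions. Nuclei near the stack edges will count only as neighbors.
7. I will compare the front and back medians within each slug, then repeat on separate days.

There is no cloning to do, so Thursday's booking stands.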